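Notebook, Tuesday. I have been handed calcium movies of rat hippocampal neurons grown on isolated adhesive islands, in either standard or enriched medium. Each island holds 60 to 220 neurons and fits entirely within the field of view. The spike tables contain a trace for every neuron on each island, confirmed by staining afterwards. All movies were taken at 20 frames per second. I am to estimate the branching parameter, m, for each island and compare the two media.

The natural first move is to sum all the neurons on each island and run multistep regression. Is there any reason not to?

I know the estimate can come out too low when a fixed subset of a larger network is watched and its spikes are summed into slow frames. In that case I would plot m against neuron count and compare at one sufficiently large count. My frames are slow, but these islands are isolated and every neuron has a trace. An island of 60 cells is a complete network, so there is no unobserved remainder. Discarding cells to equalise counts would introduce the very subsampling that causes trouble.

I will therefore keep them all. I will form the summed activity A(t), regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k over shared lags spanning several autocorrelation times. I will run the usual stationarity checks against an offset exponential and a line, and make sure that shuffled frames give slopes near zero. Then I can compare the media directly, with one m per island.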